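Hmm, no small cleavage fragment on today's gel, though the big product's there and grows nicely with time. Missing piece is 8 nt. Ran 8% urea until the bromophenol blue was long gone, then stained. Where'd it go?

It almost certainly ran off the bottom into the buffer. In an 8% urea gel, bromophenol blue travels with fragments of roughly 20 nt, so an 8-mer runs ahead of it and was gone before the dye was. With the big product growing over time, your cleavage reaction sounds fine.

To catch the small piece, use a 20% gel (19:1 acrylamide to bis, 7 to 8 M urea) and stop when the bromophenol blue is halfway to two thirds of the way down. At that percentage the dye runs close to an 8-mer and can mask it, so leave it out of the sample buffer and put it in a spare lane. Include a zero time point and, if you have one, an oligo of about the same length at the molar amount you expect.

Even then the band may be faint, because staining follows mass. An 8-mer has only a tenth the mass of an equimolar 80-mer, and short single strands bind dye poorly. Use SYBR Gold rather than ethidium bromide, and load plenty of your latest time point, aiming for 20 to 50 pmol of fragment, or about 50 to 130 ng. Stain for only 5 to 10 minutes and image straight away, since something this small diffuses out during soaking. Load the reaction directly if you can, as ordinary ethanol precipitation and most cleanup columns lose much of it.

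If the control oligo is invisible too, detection is the limit. In that case, label the end of the substrate that becomes the 8-mer with a fluorophore or phosphorus-32 and image the gel without staining. If the control shows but your fragment doesn't, suspect a loss during workup or further degradation. In that event, if your substrate is guanine-rich DNA, also check that the big band is really cut, since carried-over salt can let some intact strands fold and run fast even in urea. Elute and desalt it, heat at 90 °C for five minutes in loading buffer with EDTA, and rerun it immediately. An intact strand will return to the full-length position.

If you only need the extent or rate of cleavage, today's gel may already be enough. Provided the substrate and big product are well separated, divide each band's intensity by its length and calculate product over product plus substrate.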